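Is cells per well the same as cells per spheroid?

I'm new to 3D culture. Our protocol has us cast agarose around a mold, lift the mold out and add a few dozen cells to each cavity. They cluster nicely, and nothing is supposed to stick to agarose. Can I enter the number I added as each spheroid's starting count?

Treat it as a maximum until you have checked the walls. Lifting out a mold, however polished or coated, can leave rough patches that physically trap cells. Perhaps 10–50% get stranded, most for days, while the others cluster nicely. That range is tentative, so measure your own loss.

Count about ten test dispenses. At your starting time, focus from rim to bottom through several wells per casting batch, counting cells outside the cluster. Subtract these from the mean delivered, and report both numbers. Otherwise, say that incorporation was not measured.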